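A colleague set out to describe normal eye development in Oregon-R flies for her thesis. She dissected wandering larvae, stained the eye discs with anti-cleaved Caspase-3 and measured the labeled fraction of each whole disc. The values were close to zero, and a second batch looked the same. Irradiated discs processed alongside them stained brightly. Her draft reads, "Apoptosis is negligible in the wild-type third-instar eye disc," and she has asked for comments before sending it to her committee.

**Review:** The sentence goes beyond the data. Anti-cleaved Caspase-3 can detect induced death well and still leave normal dying cells unlabeled. The irradiated discs confirm that the procedure worked, but they cannot establish sensitivity to baseline death, and the second batch has the same limitation as the first.

The most useful addition is an antibody against the cleaved fly caspase Dcp-1, which may reveal apoptotic progenitors just ahead of the morphogenetic furrow. The evidence is limited, and some laboratories get nearly blank normal discs with it too, for unknown reasons. She should test it in her own Oregon-R larvae:

1. Divide sibling discs between anti-cleaved Dcp-1 (Cell Signaling, Asp216, initially 1:200) and anti-cleaved Caspase-3. Process them in parallel tubes, because both are rabbit antibodies.
2. Counterstain with phalloidin, take confocal stacks and examine the strip immediately anterior to the furrow.
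3. Outline the eye field anterior to the furrow on maximum projections. Her whole-disc measurement would dilute a narrow band.
4. Set a threshold that captures labeled cells. Keep it and the microscope settings unchanged throughout the series.
5. Calculate each disc's apoptotic index as Dcp-1-positive pixels within the outline divided by all pixels within it. This describes labeled area and gives no death rate.
6. If signal appears, knock down *reaper*, *hid* and *grim* together in progenitors, for instance with *optix*-GAL4. A specific signal should fall almost to zero.

For now, the draft can say, "Few cells were labeled by anti-cleaved Caspase-3, although this marker may underdetect apoptosis in normal eye discs." Afterward, it should state the marker, the position of any signal and the index. An absent band would prove neither failed staining nor an absence of death. If both antibodies show almost nothing, she should write, "Little apoptosis was detected with either marker under these conditions."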